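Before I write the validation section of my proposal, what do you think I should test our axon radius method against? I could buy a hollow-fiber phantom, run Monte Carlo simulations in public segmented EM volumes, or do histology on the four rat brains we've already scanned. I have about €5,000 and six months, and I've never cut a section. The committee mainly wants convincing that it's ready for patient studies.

I'd run the simulations and spend most of the money on human scan-rescan data, because none of your three options alone shows readiness for patients.

- Scan about ten volunteers twice with the intended patient protocol, allowing roughly €4,000 if local rates permit. Report repeatability and the sample size needed to detect a plausible disease effect. Apply for ethics approval now.
- Repeatable radii can still be biased. With two dense shells at b ≥ 6,000 s/mm², compare spherical mean and spherical variance radii in coherent tracts. They must agree if the signal comes from one axonal compartment.
- Simulate first, using that scanner's gradients and noise, to establish bias and the smallest resolvable radius. Ordinary clinical gradients may fail this test. Include glia, whose processes may inflate both radii.
- Ask an EM core what the remainder buys on your rat brains. Histology becomes the priority if the committee demands tissue validation, but outsource it and check that the fixation is suitable.

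Skip the phantom unless you need multisite calibration, since its pores are usually larger than most axons.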